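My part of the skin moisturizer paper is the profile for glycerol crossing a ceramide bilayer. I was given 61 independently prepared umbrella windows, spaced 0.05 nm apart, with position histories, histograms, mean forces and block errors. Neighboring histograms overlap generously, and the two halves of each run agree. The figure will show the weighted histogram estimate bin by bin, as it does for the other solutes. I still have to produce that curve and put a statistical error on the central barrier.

Each histogram comes from glycerol exploring the true free energy landscape plus a known spring potential. Finite, time-correlated sampling makes the counts fluctuate, and block analysis measures the effect of those fluctuations.

I would need more than that if I were learning a Gaussian process kernel from these data. Its noise would have to cover kernel mismatch as well, or its length scale could collapse, so I would infer separate variances for values and forces. Our figure, however, is the binwise weighted histogram (WHAM) estimate. No kernel is fitted and no smoothness is learned. With this much overlap I have no gaps to bridge either, so the standard calculation will do.

First, I will discard equilibration and bin all windows on a common grid. Call the counts nⱼ(x), the totals Nⱼ and the spring potentials Uⱼ(x), with β = 1/RT. If correlation times differ between windows, I will scale counts and totals by each window's effective fraction of independent samples.

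Second, I will iterate p(x) = Σⱼnⱼ(x)/ΣⱼNⱼ exp[β(fⱼ − Uⱼ(x))] and exp(−βfⱼ) = Σₓp(x) exp[−βUⱼ(x)] until the window constants fⱼ stop changing.

Third, I will take F(x) = −RT ln p(x), set bulk water to zero, and read off the barrier.

Fourth, I will resample blocks within each window, choosing a length at which the block errors have leveled off. Repeating the whole calculation a few hundred times, always with the same zero, gives standard deviations for each bin and for the barrier.

Finally, I will halve the bin width to check that the barrier holds steady, and integrate the mean forces as a consistency check. The curve can then go into the paper with its bootstrap bars, and the caption will identify them as sampling errors.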